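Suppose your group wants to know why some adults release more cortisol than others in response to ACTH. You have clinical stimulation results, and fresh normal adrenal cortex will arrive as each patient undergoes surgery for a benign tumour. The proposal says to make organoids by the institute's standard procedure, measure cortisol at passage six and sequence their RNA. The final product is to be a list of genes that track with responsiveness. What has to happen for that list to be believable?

Rush ahead, and your gene list may describe which cells survived culture more than how patients differ. Standard procedure usually means Matrigel domes, where adult adrenocortical cells turn adherent and are mostly lost during passage. You would be sequencing the remnant.

Why? Domes suit stem cells that each found an organoid. These cells have little capacity to multiply and must congregate, and a gel probably holds them apart.

So let them float. Apply 1.6% Pluronic F-127 to 24-well plates for two hours and wash twice with PBS. Add about 30,000 freshly dissociated cells per well, without any matrix, in organoid medium supplying WNT3A, R-spondin1, EGF and FGFs 2, 7 and 10. Keep the aggregates when you feed every three days. Time each donor's splits from cells recovered over cells seeded.

Then cross out passage six. Growth dwindles beyond passage three, so sample everyone at one shared passage no later than that. Since the supporting evidence is slim, verify recovery and CYP11B1 staining for each donor before paying for sequencing.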